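A biochemist weighing out arginine-rich calf histone naturally assumes that it is histone H3, as tradition says. Yet related proteins purify alongside H3 and can make up most of the powder, so the dose is overstated.

Likewise, software that aligns brain sections to an atlas is scored by the gap between an expert's landmarks. Her own misplacements enter that gap and are blamed on the software. In both cases, one contributor is credited with a whole sum.

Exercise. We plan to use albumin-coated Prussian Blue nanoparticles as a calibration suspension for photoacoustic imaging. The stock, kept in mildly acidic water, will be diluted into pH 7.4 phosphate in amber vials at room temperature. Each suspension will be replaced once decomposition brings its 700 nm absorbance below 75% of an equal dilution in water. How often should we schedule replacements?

Solution. The rule assigns the entire difference between two media to decay, although changing the medium can itself alter a signal. Decomposition corresponds to H3 or the software's error, and a pH response to the other proteins or the expert's slips. We would discard usable suspensions far too early.

At pH 7.4, these particles' absorption band shifts toward the blue and drops about 20% within seconds, reversibly and without decomposition. Unlike the extra histones, this contribution can be separated by timing. Blank with buffer, dilute into that buffer, and read within a minute. Call that reading 100%, follow a pilot vial at 700 nm, and schedule replacement for when it reaches 75%.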